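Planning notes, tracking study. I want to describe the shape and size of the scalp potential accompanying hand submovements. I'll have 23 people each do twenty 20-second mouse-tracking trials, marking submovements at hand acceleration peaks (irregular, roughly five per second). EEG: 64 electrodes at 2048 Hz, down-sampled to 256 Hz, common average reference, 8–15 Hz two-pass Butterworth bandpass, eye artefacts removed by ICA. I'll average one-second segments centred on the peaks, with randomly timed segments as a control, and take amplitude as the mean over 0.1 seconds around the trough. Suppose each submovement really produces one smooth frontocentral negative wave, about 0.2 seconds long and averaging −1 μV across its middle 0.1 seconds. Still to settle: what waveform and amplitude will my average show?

The average will show at most a faint ripple near 8–10 Hz, and my amplitude measure will be close to zero. I will not recover the single −1 μV wave with these settings.

The reason is the passband. A smooth, one-signed wave lasting 0.2 seconds resembles half a cycle at 2.5 Hz, and most of its energy lies below about 5 Hz. For an 8–15 Hz filter to retain much of it, the wave would have to be several times briefer. Only its weak spectral tail will pass, emerging as alternating positive and negative lobes. As a rough estimate, these will be a tenth of a microvolt or less, depending on the exact wave shape and filter order. Running the filter in both directions prevents a phase delay, but spreads the ringing backwards as well as forwards, so some lobes may precede the real onset.

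The measurement window shrinks the result further. A span of 0.1 seconds covers about one full cycle of the ripple, so the trough and its positive flanks largely cancel, leaving roughly hundredths of a microvolt at most.

Having about 2,000 events per person reduces noise, but cannot restore what was filtered out. The random segments will not expose the distortion either. They will average towards zero while the ringing stays locked to the submovements, so any visible ripple could be mistaken for a real alpha-band response.

I will instead filter the continuous recording at about 0.1–30 Hz, fitting ICA on a separate copy high-passed at 1 Hz and applying those weights to the broadband data. Because submovements come about every 0.2 seconds, neighbouring waves will overlap, so I will use their irregular timing to separate them by regression-based deconvolution. That should recover a single frontocentral negativity of close to −1 μV across its middle 0.1 seconds.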